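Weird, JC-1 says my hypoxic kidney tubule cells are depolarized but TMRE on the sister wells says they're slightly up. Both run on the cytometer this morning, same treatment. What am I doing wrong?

You may be doing nothing wrong, since the two dyes have different artifacts. I would suspect JC-1 first, because its red aggregates depend on dye concentration and loading time as well as potential. Still, a small TMRE rise doesn't establish hyperpolarization.

These are the causes I'd consider, in order:

- JC-1 loading or compensation may be off. Check red and green separately, since rising green with steady red can lower the ratio without convincing depolarization. Use fresh, fully dissolved dye at about 2 µM for 20 to 30 minutes at 37°C, match cell numbers, and set compensation with an FCCP-treated sample.
- Hypoxic cells may be larger or hold more dye. TMRE reports total uptake, so size, mitochondrial mass and efflux all matter. Compare cells in a matched forward scatter gate, and check mass with MitoTracker Green in a parallel tube.
- TMRE may be quenching. At high concentrations, partial depolarization can leave the signal flat or even raise it. Titrate from 5 to 50 nM and keep the dye in the running buffer.
- The samples may have reoxygenated for different times. Potential can rebound within minutes, so match the delays and alternate treated and control tubes.
- The gates may contain different cells. Dying cells can drag down the JC-1 ratio while being gated out of TMRE, so use the same singlet and viability gates.

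Start by regating this morning's files and looking for a separate depolarized population. Next time, split one suspension per condition between the dyes, each with unstained, FCCP (about 10 µM) and oligomycin (about 1 µM) tubes. FCCP should sharply lower both readouts, while oligomycin should hold or raise them in healthy controls. Trust the dye that passes. A drop with oligomycin only in hypoxic cells suggests they are maintaining potential by running ATP synthase backward.

If the disagreement persists, image attached cells in low-dose TMRE, which avoids harvesting stress and measures individual mitochondria.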